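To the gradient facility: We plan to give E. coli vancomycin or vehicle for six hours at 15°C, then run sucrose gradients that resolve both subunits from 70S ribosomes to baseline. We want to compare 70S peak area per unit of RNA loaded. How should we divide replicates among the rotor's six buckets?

Your analysis identifies material by position, which overcounts it whenever something else travels alongside. In size-separated plasma, for instance, an oligonucleotide's "albumin" peak can persist without albumin, possibly carried by similarly sized proteins. Your treatment can likewise produce a particle near 40S, possibly through lysis, that passes for a large-subunit precursor. But that confusion needs overlap with the peak being measured. You are measuring 70S, and a particle lying between the subunits falls well outside your window.

So integrate as usual. Put one treated sample and its vehicle partner from each of three independent cultures in the same spin, load equal A260 units, and compare the paired 70S areas using one baseline rule throughout.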